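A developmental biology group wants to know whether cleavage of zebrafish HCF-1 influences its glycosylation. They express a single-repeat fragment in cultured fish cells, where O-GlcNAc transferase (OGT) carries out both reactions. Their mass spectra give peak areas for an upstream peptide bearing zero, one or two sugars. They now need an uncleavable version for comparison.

Start with the measurement. If A(n) is the area for the peptide bearing n sugars, its share is f(n) = A(n) / [A(0) + A(1) + A(2)].

These shares depend on how much OGT reaches the peptide. A repeat mutation can therefore shift them in three ways: by preventing cleavage, by holding OGT away, or by reducing its recruitment.

Replacing the cleavage-site glutamate mixes the first two. In human fragments, even conservative replacements tighten binding and lower glycosylation, probably through trapping.

To eliminate trapping, the enzyme must stop docking there. Keep the glutamate and convert the threonines matching human repeat positions 17, 19, 21 and 22 to alanine. Delete the repeat in another construct, and verify that neither is cut.

That leaves recruitment, so test whether the upstream region binds OGT alone. If it needs the repeat, these controls cannot isolate cleavage.

It follows that matching shares in both controls, wild-type precursor and product imply little effect of cleavage. Trapping remains a hypothesis in fish, so check by comparing glutamate-mutant and wild-type binding with UDP-GlcNAc present.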